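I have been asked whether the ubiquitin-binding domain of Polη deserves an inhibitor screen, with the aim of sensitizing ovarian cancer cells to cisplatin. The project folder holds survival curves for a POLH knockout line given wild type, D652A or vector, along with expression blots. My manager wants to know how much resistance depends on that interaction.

D652A alone could oversell this target. In UV assays, UBZ point mutants can accumulate poorly on chromatin and rescue much worse than a nuclear-targeted truncation without the domain. I must check whether that holds for cisplatin.

I'll compare nuclear-targeted residues 1–511 with a full-length PIP2 mutant, since both lack that PCNA contact, and blot chromatin from every line, treated and untreated. If D652A is depleted and does worse than the truncation, that comparison supplies my rough estimate. Disabling all PIP boxes in both backbones will test whether redundancy hides a contribution.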